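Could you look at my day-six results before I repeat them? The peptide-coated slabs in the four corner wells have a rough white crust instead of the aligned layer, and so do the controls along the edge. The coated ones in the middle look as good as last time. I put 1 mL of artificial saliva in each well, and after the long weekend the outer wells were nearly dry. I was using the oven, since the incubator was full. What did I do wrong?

The outer wells almost certainly dried out. An oven has no humidification, and a plate loses water fastest at its corners and edges. As the artificial saliva concentrated, calcium phosphate and soluble salts came out as a crust. That explains why coated slabs and controls were both affected, while the good middle slabs suggest your peptide is working.

For the repeat, put slabs only in the inner wells and fill the outer ones with sterile water. Seal the plate and place it in a closed box with wet paper towels. Use 2 mL per well if it fits, and change the solution daily, or at least just before and after the weekend. Individual screw-cap tubes are even safer over a long break. The oven is fine with either arrangement, provided a thermometer beside the samples shows a steady 37 °C. You can test the setup by weighing a sealed plate of water before and after a weekend, aiming to lose no more than a few percent of the liquid.

Exclude the crusted slabs, since rinsing will not undo their exposure. Treat the middle ones as provisional, because they may have concentrated somewhat too and you lack matching controls if those were all on the edge. Next time, intersperse coated and control slabs so that position cannot pass for a treatment effect.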